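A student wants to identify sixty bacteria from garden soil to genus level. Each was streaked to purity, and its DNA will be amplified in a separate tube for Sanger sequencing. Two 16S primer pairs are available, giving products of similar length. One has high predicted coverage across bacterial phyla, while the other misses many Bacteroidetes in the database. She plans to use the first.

Question 1: When would choosing by database coverage be misleading?

Answer: It can mislead when a mixed community is amplified and read shares are taken as abundances. A phylum with poor predicted coverage may then be overrepresented, because its share depends on how it amplifies relative to everything else. Such work calls for checking both gains and losses against taxon-specific qPCR on the same DNA.

Question 2: Does that concern apply to her samples?

Answer: It does not. Every tube contains DNA from one purified organism, so no taxa compete and no shares are estimated. She needs only enough clean product to read. Whether one isolate amplifies more strongly than another has no effect on either name, and group qPCR would add nothing.

Question 3: How should she proceed?

Answer: She should use the broader pair as planned, since it is more likely to amplify an unknown isolate. She should include a no-template control, check products on a gel, sequence them, and compare the trimmed sequences with a curated database. Any failures can be repeated with fresh DNA or another pair.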